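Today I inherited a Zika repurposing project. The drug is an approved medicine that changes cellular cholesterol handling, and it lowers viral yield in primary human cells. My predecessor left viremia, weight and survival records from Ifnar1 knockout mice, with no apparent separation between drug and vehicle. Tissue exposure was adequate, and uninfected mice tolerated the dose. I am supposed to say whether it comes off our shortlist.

These mice cannot respond to type I interferon, and this drug acts on the cell. Calling it a cholesterol drug doesn't tell me what ultimately restricts the virus. If that involves interferon, I could get these same flat results from a useful medicine. There is little evidence on how often that happens, so I should test it.

The key experiment is drug against vehicle in infected marrow-derived macrophages from the knockouts and from wild-type mice of the same background. I'll keep conditions identical, check viability, and read both infectious virus and viral RNA. Zika grows poorly in normal mouse cells, so I must first establish that there is enough replication to inhibit. Otherwise I'll use our human cells with and without receptor blockade.

Each genotype gets its own log10(vehicle titer / treated titer), followed by an interaction test. Suppression in both would support removal. Suppression in neither would point toward cell-type specificity. Suppression in wild-type cells alone would leave the question open, earning the drug more interferon-competent testing but no promotion.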